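Dear colleague,

A little arabinose, added to switch on a replacement gene, can by itself restore a bacterial sugar-metabolism mutant's susceptibility to bacterial viruses. Nobody knows how. Unless the mutant also gets the sugar without the gene, the gene takes the credit. Whatever accompanies a treatment may be doing its work, which brings me to your plan.

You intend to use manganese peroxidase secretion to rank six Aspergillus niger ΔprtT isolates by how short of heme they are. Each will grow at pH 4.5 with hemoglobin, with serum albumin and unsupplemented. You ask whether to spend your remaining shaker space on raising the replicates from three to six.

Heme is your gene, and the protein that delivers it is your arabinose. Your ranking could therefore measure responsiveness to protein and overstate every isolate's heme shortage. Replication would only make that error more precise.

Albumin looks like the answer, but it recovers so little of hemoglobin's boost that the remainder gets blamed on heme. Heme-free soy or milk can recover it fully, even in ΔprtT, where hemin may be useless. Experience varies between laboratories, so spend the space finding out. Keep three replicates, and add 5 g/L soy protein and 7.5 g/L skim milk, each with and without fresh hemin. Sample daily for four days, and rank heme shortage only by what hemin adds.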